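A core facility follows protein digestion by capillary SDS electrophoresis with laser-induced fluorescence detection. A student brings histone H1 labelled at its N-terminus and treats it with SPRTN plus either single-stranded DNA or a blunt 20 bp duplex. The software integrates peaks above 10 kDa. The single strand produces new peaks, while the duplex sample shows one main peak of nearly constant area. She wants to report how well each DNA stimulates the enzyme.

Most people would first compare the main peak areas and declare the duplex inactive.

**Question 1. Why is that conclusion unsafe?**

Short blunt duplexes activate SPRTN mainly to cut about 2 kDa from the C-terminus of H1. Her dye remains on a product with roughly 90% of the original mass, which may migrate within the parent peak. The released peptide has no label and would fall below her integration window anyway. The single-stranded sample demonstrates only that deeper cuts are visible.

**Question 2. How should she redesign the measurement?**

The decisive change is to put a single detector-compatible dye on a cysteine at the very C-terminus. Even a short clip then transfers fluorescence from the parent to a small peptide. She should remove free dye thoroughly, record the whole trace and use a labelled standard near 2 kDa to check that such peptides separate from residual dye. If they do not, she can use a Tris-Tricine gel, retaining the front and scanning before staining.

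She can begin with 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide at 30°C, pH 7.4 and 150 mM NaCl, taking samples over two hours. She needs controls without DNA and without enzyme. Catalytically inactive SPRTN checks for contaminating proteases, and purifying the duplex guards against leftover single strands.

**Question 3. How should she score and report the results?**

Any product that builds up above the controls indicates activation, even if it is only the smallest peak. She should verify that the parent declines as products grow. After correcting for injection differences with an internal standard, she divides parent area by its starting value and fits F(t) = P + (1 − P)exp(−kt), where P is the plateau. The initial rate, k(1 − P), ranks the DNAs. Fragment sizes and SPRTN autocleavage, assessed on a stained gel, are reported separately. Other DNA lengths, circular DNA, different salt levels and polyubiquitinated substrates each need their own test.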